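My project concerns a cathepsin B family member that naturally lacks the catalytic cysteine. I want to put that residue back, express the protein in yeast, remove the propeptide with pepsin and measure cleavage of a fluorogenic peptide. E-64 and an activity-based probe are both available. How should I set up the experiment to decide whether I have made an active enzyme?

Make the unmodified protein your deciding control. Express, purify and activate it exactly as you do the mutant, and carry a pepsin-only mock through the processing.

It is tempting to demand that E-64 abolish the signal, but that can discard a real rescue. Cysteine-restored TrCB1.6, a fluke paralog, is active yet unstable, shows no DCG-04 labeling and keeps around a third of its activity in 100 µM E-64. Resistance is not established for other restored paralogs, so measure yours.

Choose the activation time from a time course that samples the first few minutes. Assay 70 nM protein with 25 µM Z-Phe-Arg-AMC and 2 mM DTT for 30 minutes, scanning around pH 6. If activity drops on standing, try immediate assay first.

In a separate run, expose 30 nM enzyme to 0.01 to 100 µM E-64 for 15 minutes, giving the vehicle control the same wait.

If the parent is active, purify afresh. If the mutant cleaves while parent and mock stay at background, call it rescued and report whatever inhibition you measure.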